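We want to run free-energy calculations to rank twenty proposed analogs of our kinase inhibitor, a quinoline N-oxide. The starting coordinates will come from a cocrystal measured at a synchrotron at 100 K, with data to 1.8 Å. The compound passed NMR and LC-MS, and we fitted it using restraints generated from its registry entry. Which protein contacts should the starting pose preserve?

Most people would copy the contacts from the refined model, but follow how those coordinates arose. NMR described the stock. Diffraction recorded the irradiated crystal, where the oxygen can migrate from nitrogen to carbon, most likely giving the 2-quinolone. Restraints then imposed the stock's connectivity. Because only one heavy atom moves, by about 2.6 Å, the fit can look good even though the nitrogen has become a hydrogen-bond donor.

You therefore need density free of that assumption. Remove the ligand and site waters, calculate a simulated-annealing omit map, orient the ring by its substituents, and see which atom carries oxygen. If migration looks plausible, refine both isomers identically with separate restraints. Compare local difference peaks, oxygen B-factors and hydrogen-bond partners.

Deposit the supported species and report what was added. If it is the quinolone, its oxygen contacts cannot anchor calculations on N-oxides. If the map is ambiguous, keep the N-oxide and flag the pose as uncertain. Evidence for migration is sparse and X-rays are only the inferred cause, so let your own map decide.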